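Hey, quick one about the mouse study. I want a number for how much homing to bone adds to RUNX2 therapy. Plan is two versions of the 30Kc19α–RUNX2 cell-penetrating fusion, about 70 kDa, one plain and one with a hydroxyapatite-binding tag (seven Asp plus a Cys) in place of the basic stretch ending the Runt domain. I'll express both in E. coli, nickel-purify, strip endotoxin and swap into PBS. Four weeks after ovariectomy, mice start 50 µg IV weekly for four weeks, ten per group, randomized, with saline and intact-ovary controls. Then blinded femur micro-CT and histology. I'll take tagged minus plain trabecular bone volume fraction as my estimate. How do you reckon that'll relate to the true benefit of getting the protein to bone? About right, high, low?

Low, and it could even come out negative. The basic stretch at the end of the Runt domain contains RUNX2's nuclear localization signal and overlaps the tail that contacts DNA. Swapping it for seven aspartates removes the import signal and puts negative charge where the protein needs to grip DNA. 30Kc19α may still get it into cells, but it can't restore that grip.

So you'd be comparing active, untargeted RUNX2 with a targeted version that is probably badly impaired. Even if the tag brings much more protein to bone, those mice could look like the saline group, and you'd wrongly conclude that homing doesn't help. Randomization and blinding can't separate the two effects.

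I'd leave the Runt domain intact and put the tag on a terminus with a flexible linker. Before dosing mice, check that both versions give similar nuclear entry and RUNX2 reporter activity in cells, and that the tagged one binds hydroxyapatite better. With potency matched, your subtraction is a fair estimate of what homing adds at that dose.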